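## Chlorprothixene blunts dilation while calcium looks normal

When imaging sensory-evoked arteriolar dilation in mice, people often replace isoflurane, a vasodilator, with a sedative such as chlorprothixene. They then take normal calcium responses as a sign that the vessels respond normally too. But chlorprothixene severely diminishes evoked dilation while wide-field calcium responses barely change. The evidence is example wide-field and two-photon recordings, so the typical size of the loss isn't established. The wide-field signal also hides substantially weaker responses in neuronal cell bodies.

This holds for sound-evoked responses in the auditory cortex of young adult mice given 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally 30 minutes before imaging. It isn't established for other doses, sedatives or sensory areas, or for aged or diseased mice. Chlorprothixene remains reasonable if you only need the amplitude and extent of sound-evoked wide-field calcium responses.

One guess is that the drug blocks alpha-1 adrenergic receptors on vascular smooth muscle. Lower neuronal firing or arousal, or altered blood pressure or resting diameter, could also explain it. Whichever is right, measure dilation directly instead of inferring it from calcium.

## Image awake, or use 1% isoflurane

Image awake mice when normal neurovascular coupling is the question. Their responses are more localised, and their vessels dilate earlier, than under isoflurane. During ongoing activity, blood volume tracks calcium best in awake mice, less well under isoflurane and very poorly under chlorprothixene, although awake mice also run, which complicates that comparison.

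When dilation is the endpoint and mice cannot be awake, use about 1% isoflurane instead of chlorprothixene. Evoked dilation is larger, later and more widespread than in awake mice. Neuronal responses change too, so do not treat the result as normal coupling. Isoflurane above about 1.5% tends to blunt vascular responses, so check dilation at the concentration you intend to use.

## Compare the regimens in your own arterioles

Results on these drug effects differ between labs, so check them in your preparation before committing to a regimen. In a few mice, measure resting diameter and evoked dilation in the same arterioles awake, under chlorprothixene and under 1% isoflurane, on separate days.

If you normally give chlorprothixene before isoflurane, include that combination, because its effect on dilation isn't established. If the combination blunts dilation, try omitting the chlorprothixene first.

If chlorprothixene preserves dilation in your hands, keep it. If only chlorprothixene blunts dilation, switch to 1% isoflurane. If both drugs blunt it, image awake or pilot another regimen.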